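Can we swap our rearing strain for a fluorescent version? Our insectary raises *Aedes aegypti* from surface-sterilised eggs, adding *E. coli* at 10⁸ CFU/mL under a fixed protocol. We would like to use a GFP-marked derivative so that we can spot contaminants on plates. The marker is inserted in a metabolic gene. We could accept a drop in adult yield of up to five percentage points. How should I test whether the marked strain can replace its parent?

Most people would begin by rearing larvae on the two strains side by side at 10⁸ CFU/mL, and for your purpose that is the right experiment.

It would fall short if you wanted to show that the interrupted gene is dispensable. *E. coli* fatty acid degradation mutants support these mosquitoes as well as their parent at that density, yet give fewer adults from about 10³ CFU/mL, and other metabolic mutants may do likewise. Claims about a pathway therefore need a small inoculum too. Your protocol, however, always delivers 10⁸, and you are asking only how the strain performs in it. A defect confined to small inocula would cost you no mosquitoes.

1. Record your five-point margin before starting, and use the insectary's usual yield and batch variation to choose enough larvae to resolve it.
2. Grow and prepare both strains by your routine method. Adjust them to 10⁸ CFU/mL and plate dilutions to verify the doses, checking that the marked colonies fluoresce.
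3. Randomly allocate germ-free larvae from the same hatch to the two strains. Use your normal containers, larval density and temperature, with equal food.
4. Keep some containers uninoculated. Development in these would suggest contamination, which you should resolve before using that batch.
5. Score pupation, deaths and adult emergence daily through your normal rearing period, so that you also notice any delay affecting your schedule.
6. Repeat with independent egg batches and bacterial cultures.
7. Calculate adult yield with the marked strain minus yield with the parent, with a confidence interval that accounts for larvae sharing containers and batches. If the interval is too wide to settle the matter, run a larger comparison.

If the lower limit lies above minus five percentage points and the timing suits you, adopt the marked strain for rearing at 10⁸ CFU/mL on your usual diet.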